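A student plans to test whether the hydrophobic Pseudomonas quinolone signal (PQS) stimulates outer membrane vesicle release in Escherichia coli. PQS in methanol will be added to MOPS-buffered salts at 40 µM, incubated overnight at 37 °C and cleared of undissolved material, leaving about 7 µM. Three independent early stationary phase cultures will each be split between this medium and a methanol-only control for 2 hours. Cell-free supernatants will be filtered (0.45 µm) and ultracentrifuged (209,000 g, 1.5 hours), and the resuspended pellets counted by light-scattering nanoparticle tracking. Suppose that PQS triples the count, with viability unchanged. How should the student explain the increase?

I first ask what the tracker is counting. Nanoparticle tracking was established on suspensions of stable, discrete particles such as latex beads, and using it for vesicles assumes that little else of that size scatters light. Poorly soluble PQS could break that assumption, since small aggregates would pass the filter, pellet and appear only in treated samples.

Could they supply twice the control count? At 7 µM there is about 1.8 µg of PQS per mL, roughly enough for a few billion 100 nm particles if it all aggregated, so I cannot dismiss this on mass alone. However, the excess has been equilibrated overnight and removed, and what remains is near the expected solubility. Dense cells will then take PQS into their membranes, pulling the liquid below saturation. That favours dissolving any remaining aggregates and leaves less to precipitate on cooling. Carrying cell-free PQS medium through the whole procedure would check this, and I expect it to contribute little.

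I would explain the tripling as increased vesicle release, with unchanged viability arguing against substantial lysis. The likeliest mechanism is that PQS inserts into the outer leaflet of the outer membrane, expands it relative to the inner leaflet and drives budding, although counts alone do not establish that mechanism.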